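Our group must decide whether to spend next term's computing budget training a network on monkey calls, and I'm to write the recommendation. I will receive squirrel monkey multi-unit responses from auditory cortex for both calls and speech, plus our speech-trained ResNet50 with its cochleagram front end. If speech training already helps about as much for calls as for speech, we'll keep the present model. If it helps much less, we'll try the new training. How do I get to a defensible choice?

The budget depends on two training benefits, and each depends on what I treat as untrained. I could shuffle the existing weights, but for this network and these responses, shuffling predicts worse than re-initializing, and much worse for calls. The error therefore won't cancel between sound sets. Speech training would seem to transfer to calls better than it does, and I might reject the project for that reason.

Large misplaced weights might saturate units, or learned biases and normalization statistics might no longer suit their inputs. Neither account is proven, and a complete re-initialization avoids both. Nor is the penalty established beyond this architecture, but this is the one I have.

My steps will be these:

1. I'll create several copies of the ResNet50 at default initialization, each with its own seed. None will receive trained weights, biases or normalization statistics. The fixed front end stays identical.
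2. I'll extract the same layers from the trained and fresh networks and align their activations with the spike bins.
3. I'll fit time-lagged ridge regressions with shared folds and lags, choosing penalties within the training data and scoring on withheld sounds.
4. I'll fit a linear baseline to a 211-filter cochleagram spanning 50 to 8000 Hz, with 87.5% overlap, downsampled to 20 Hz. That tells the group what we can predict without any network.
5. If early fresh layers fall far below a regression on the network's input, I'll examine preprocessing, activations and regularization. Falling short doesn't by itself mean the control is broken.
6. For each layer and sound set, I'll calculate benefit = trained score − mean re-initialized score. Then I'll compare calls with speech, showing variation across seeds and recording sites.

If the benefit for calls is much smaller by that measure, I'll recommend funding the new training. If it is comparable or larger, I'll recommend keeping our present model.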